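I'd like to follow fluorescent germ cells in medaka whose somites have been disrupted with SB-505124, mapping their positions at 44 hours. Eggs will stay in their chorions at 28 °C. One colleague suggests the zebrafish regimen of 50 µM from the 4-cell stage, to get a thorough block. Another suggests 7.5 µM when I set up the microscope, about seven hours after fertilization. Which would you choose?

The argument for thoroughness assumes that an earlier start just gives more of the same effect, and its support comes from a different fish. But starting earlier also exposes additional stages of development, which a new species may not withstand.

For you those stages are the cleavage divisions. Zebrafish survive treatment through them, while medaka given this drug before the blastula stage have been described as disintegrating. We don't know why, or how it depends on dose. Since mapping cells requires a body to map them in, the stronger regimen could cost you the whole measurement.

I would choose 7.5 µM at the blastula stage. Medaka respond to that modest dose despite their tough chorions. When you set up, check that the embryos have reached stages 10–11 and have not begun gastrulation, and put younger ones aside. Add 0.75 µL of 10 mM stock per mL and don't wash it out. You should then have whole embryos to map, with missing somites, severe nervous system defects and frequent cyclopia.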